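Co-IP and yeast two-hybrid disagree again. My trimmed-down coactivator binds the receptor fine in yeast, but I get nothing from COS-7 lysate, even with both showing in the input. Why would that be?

Most likely the interaction is too weak to survive lysis and washing. Yeast reporters accumulate signal from transient binding, and trimming may have removed stabilizing contacts. If this is a ligand-dependent nuclear receptor, missing agonist is the other main suspect.

Treat the cells with agonist for an hour or two, typically at 100 nM to 1 µM, and keep it in every buffer. Use 100 to 150 mM NaCl, 0.1% NP-40 and three quick washes, and confirm that the bait actually comes down.

Run full-length coactivator alongside. If only that binds, restore some flanking sequence. If neither does, try the reciprocal IP, or crosslink cells with 1 mM DSP for 30 minutes before lysis. A GST pull-down or mammalian two-hybrid is a good fallback.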